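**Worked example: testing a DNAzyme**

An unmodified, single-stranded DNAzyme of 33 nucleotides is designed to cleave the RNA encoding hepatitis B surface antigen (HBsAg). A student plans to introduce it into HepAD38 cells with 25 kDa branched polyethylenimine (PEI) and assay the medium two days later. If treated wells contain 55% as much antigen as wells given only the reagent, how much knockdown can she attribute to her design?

She cannot yet attribute any. In this line, unmodified DNA of 30–40 nucleotides bound to branched PEI approximately halves HBsAg without targeting it. Controls containing just PEI, just DNA or PEI with a plasmid miss this effect.

She should use X-tremeGENE 9 or One-step DNA Transfecter, which avoid it, and include a non-targeting strand. Were PEI essential, the first baseline to try would be a non-targeting complex of equal length, strandedness, chemistry, dose and carrier ratio, checked against PEI alone. The figure to report is the DNAzyme's reduction relative to the non-targeting wells.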